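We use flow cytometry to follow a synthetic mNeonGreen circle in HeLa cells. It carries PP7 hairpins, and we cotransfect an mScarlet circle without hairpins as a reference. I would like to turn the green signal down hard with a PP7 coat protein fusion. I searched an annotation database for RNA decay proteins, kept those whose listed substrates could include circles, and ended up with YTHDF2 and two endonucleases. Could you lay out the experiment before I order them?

Your filter on listed substrates is the detail that matters, because it has removed CNOT7 and DCP1A. Although they belong to the deadenylation and decapping machinery, either can lower a circle's output about tenfold or more when tethered. Annotation is a poor guide here. CNOT7 represses even with its active site disabled, while DCP2, which actually removes caps, may do nothing. Expect a more modest effect from YTHDF2, though that expectation comes from plasmid-derived circles.

1. Order CNOT7 and DCP1A as PP7 coat protein fusions first, along with a neutral Flag fusion. Keep YTHDF2 as a comparator. TOB2, CNOT2, CNOT4 and ZC3HAV1 are reserves supported only by plasmid reporters.
2. Prepare the fusions as capped, tailed mRNAs. Treat the circles with RNase R, then inspect them on a gel for leftover linear RNA.
3. Plate 20,000 cells per well in 96-well format. A day later, deliver 100 ng in total, with effector, green circle and red circle at 6:1:1.
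4. After 48 hours, gate on live, single, red-positive cells. Avoid gating on green, which would discard the best-silenced cells.
5. Subtract autofluorescence and calculate median green over median red. Divide this by the same ratio for the Flag fusion, and rank effectors by that fraction. About 0.1 or below is a reasonable target.
6. Verify that the red signal holds steady and that removing the hairpins abolishes repression. Inactive CNOT7 D40A is useful only for asking whether catalysis matters, and is no negative control.
7. Vary the dose and harvest time, since fluorescent protein made early can linger.
8. Use RT-qPCR across the junction before calling the effect decay. Stable RNA points toward translational repression, but endosomal RNA can conceal a loss.

Support for these effectors on synthetic circles is narrow and comes from MS2 and luciferase, so step 5 is your test of whether it carries over.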